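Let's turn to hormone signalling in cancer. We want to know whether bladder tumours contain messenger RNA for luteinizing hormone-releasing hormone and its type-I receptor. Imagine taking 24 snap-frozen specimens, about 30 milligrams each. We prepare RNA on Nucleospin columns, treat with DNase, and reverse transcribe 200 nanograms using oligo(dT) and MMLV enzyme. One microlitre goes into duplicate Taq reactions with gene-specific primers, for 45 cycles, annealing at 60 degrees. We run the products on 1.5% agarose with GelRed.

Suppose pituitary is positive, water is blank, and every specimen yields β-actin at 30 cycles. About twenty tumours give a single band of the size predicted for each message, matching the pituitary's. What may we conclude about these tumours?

Consider what a transcript goes through on its way to your gel. Between resection and freezing, it sits in ischaemic tissue where it may begin to decay. Freezing halts that, and the lysis buffer inactivates RNases as the tissue thaws. It then needs an unbroken stretch from its poly(A) tail to the amplicon to be copied. These hazards mainly lose messages, and a short delay is unlikely to switch on both genes from silence. They therefore weaken the negatives, since abundant β-actin can remain detectable after a rare message has gone.

Could genomic DNA make the same journey? It would have to survive the column and DNase, and then give a product of the cDNA's size, which requires primers that do not span an intron. Forty-five cycles could reveal a few survivors, so a reaction without reverse transcriptase is worthwhile if either pair lies within one exon. Otherwise, this is an unlikely explanation for both bands in twenty specimens, and the blank water argues against general reagent contamination.

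The transcript also loses its address when you homogenise the tissue. Assuming a 20 µL reverse transcription, each PCR receives about 10 ng of RNA equivalent, roughly several hundred to a thousand cells' worth. After 45 cycles, a handful of copies can look much like thousands, whether they came from cancer cells, stroma or lymphocytes. That matters greatly for claims about abundance, but little for your question about presence.

You may reasonably conclude that about twenty of the 24 specimens, roughly 83%, contain detectable mRNA for LHRH and its type-I receptor. Sequencing a representative product of each would confirm identity, and the remaining specimens should be reported as not detected. The result does not establish expression level, cell of origin, receptor protein or an autocrine loop.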